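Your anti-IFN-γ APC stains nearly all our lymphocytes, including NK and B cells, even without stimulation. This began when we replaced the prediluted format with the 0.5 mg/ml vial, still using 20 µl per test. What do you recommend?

You're almost certainly using far too much antibody. At 0.5 mg/ml, 20 µl delivers 10 µg per test, whereas intracellular IFN-γ staining usually needs around 0.05 to 0.5 µg. That excess binds nonspecifically inside fixed, permeabilised cells, which explains the positive B cells and unstimulated samples.

Titrate the new vial in twofold steps from 1 µg down to about 0.03 µg per million cells in 100 µl, checking that this covers the datasheet recommendation. For easier pipetting, make a fresh 1:10 dilution in permeabilisation buffer, so that 20 µl gives 1 µg. If you need to run samples first, 2.5 µl of that dilution (0.125 µg) is a reasonable starting point.

Test each amount on unstimulated cells and cells given PMA and ionomycin for four to five hours with brefeldin A. Choose the amount with the best separation and a clean unstimulated sample. You should see distinct positive T and NK subsets after stimulation, with B cells essentially negative. Any leftover prediluted reagent makes a useful comparison.

If background persists at low doses, wash twice in permeabilisation buffer after staining, and include Fc block and a fixable viability dye. Also run a control omitting only this antibody, since signal there points to spillover or autofluorescence. If that control is clean and no dilution separates the populations, send technical support the lot number and titration plots.

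Repeat the affected experiments where possible, because moving the gate won't reliably recover the true positives.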